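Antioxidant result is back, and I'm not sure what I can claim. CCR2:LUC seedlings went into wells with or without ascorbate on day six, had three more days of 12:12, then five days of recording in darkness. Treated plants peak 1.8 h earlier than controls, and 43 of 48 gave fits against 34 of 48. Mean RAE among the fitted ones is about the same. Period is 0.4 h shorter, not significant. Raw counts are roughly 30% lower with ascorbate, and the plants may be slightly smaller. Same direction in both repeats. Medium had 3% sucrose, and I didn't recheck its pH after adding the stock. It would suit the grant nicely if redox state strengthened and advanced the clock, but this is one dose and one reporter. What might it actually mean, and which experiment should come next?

For now, you can claim that ascorbate-supplemented medium gave earlier CCR2:LUC peaks and more fittable traces in two repeats. My best bet is that it offsets the effect of three days in wells. On sucrose, extra light/dark cycles there can damp rhythms in darkness, increase failed fits and delay phase by about an hour per cycle, so your treated plants may simply have deteriorated less.

Similar RAE among fitted plants can hide this, because the weakest rhythms drop out. Report failed fits and also calculate (sum of fitted RAEs + number of failures) / total seedlings, where higher means weaker.

There are three other things to consider:

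- Unneutralised ascorbic acid can acidify the medium, which could explain smaller, dimmer plants. Measure the pH of a remade batch first.
- Lower counts could reflect plant size or luciferase chemistry, which depends on oxygen and ATP.
- A period 0.4 h shorter accumulates to 1.2 h over three cycles, so check whether the advance is there at the first peak.

Next I'd run zero, your dose and a third of it, using fresh stock in MES-buffered medium matched at pH 5.7. Give the three-day treatment either in wells or on ordinary plates with transfer just before recording at dusk, using at least 24 seedlings per group in three independent runs. Match age at recording, since age may also contribute.

If freshly transferred controls fit well, peak earlier and gain nothing from ascorbate, it was rescuing the assay conditions. If the effect vanishes in both formats, suspect pH. A dose-dependent advance in both would justify a second reporter, a transcript time course and a direct redox measurement. For the grant, call it preliminary evidence of altered phase and leave out "strengthened".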